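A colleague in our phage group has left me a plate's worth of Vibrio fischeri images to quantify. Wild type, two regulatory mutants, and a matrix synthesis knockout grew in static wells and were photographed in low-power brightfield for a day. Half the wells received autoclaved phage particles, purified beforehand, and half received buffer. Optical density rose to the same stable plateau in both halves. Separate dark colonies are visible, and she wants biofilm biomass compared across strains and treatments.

The phage was autoclaved, and the treated cultures grew just like the buffer controls. That matters because my worry with phage and matrix mutants is mass lysis. When much of a culture bursts, cells that make little matrix can collect in large aggregates, which a threshold counts as biofilm. I would then calibrate on an infected matrix knockout and exclude what it formed. These particles cannot infect, the purified preparation brings in no bulk lysate, and the growth curves show no collapse. Ordinary segmentation is right for this plate.

First, I will invert each frame so that colonies are bright. Since they are compact and separate, I can normalize local contrast to even out the illumination, then apply a Gaussian blur to quiet the pixel noise.

Second, I will pick one threshold that leaves empty background unmarked while catching faint young colonies. It will stay fixed across strains, treatments, and times. A median filter will tidy the mask.

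Third, I will lay the masks over early, middle, and late frames from wells I did not use to choose the threshold. I want the outlines to follow both the small colonies and those that have merged. The knockout serves as my usual negative control and should read close to zero.

Fourth, I will sum the inverted intensity within each mask. Large objects stay in, because I have no reason to doubt them, and discarding them would penalize whichever strain makes the most biofilm.

Finally, I will plot biomass against time, compare each mutant with wild type, and compare treated wells with buffer wells within each strain, using independent cultures as replicates. I will repeat the calculation at slightly higher and lower thresholds to see that the ranking holds, and then send her the curves with a few overlays.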